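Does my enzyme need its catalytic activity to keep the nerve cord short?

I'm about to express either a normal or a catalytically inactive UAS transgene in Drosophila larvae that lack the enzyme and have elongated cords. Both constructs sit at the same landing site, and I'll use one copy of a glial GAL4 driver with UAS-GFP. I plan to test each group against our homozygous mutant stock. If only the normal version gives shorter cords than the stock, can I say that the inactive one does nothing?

No. You need another group: homozygous mutants with the same driver chromosome and UAS-GFP, but neither enzyme construct.

A glial driver chromosome can lengthen a mutant nerve cord on its own. Whether yours does is unknown, but if so, an inactive protein that merely brought cords back to the stock's length would be having a real effect. You would score that as zero, and underestimate the normal protein too. Cords longer than the stock's could even tempt you to call the inactive protein harmful when the driver chromosome was responsible.

Take the new group's mean length as D. For each construct, take its mean R and report D − R with a confidence interval. With wild type as W, the fraction rescued is (D − R)/(D − W).

Comparing your two constructs directly is fair, as they share the driver, but that only tells you whether one outperforms the other. Say that the inactive version gives no meaningful rescue only if its interval for D − R excludes the smallest shortening you would care about.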